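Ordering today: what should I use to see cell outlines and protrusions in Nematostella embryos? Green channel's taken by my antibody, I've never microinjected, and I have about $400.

Order phalloidin conjugated to Alexa Fluor 568 or a similar red dye. It labels cortical actin and actin-rich protrusions, works well in fixed Nematostella embryos, and goes in with your secondary antibody, so there's no injection. Full-size Alexa vials can exceed your budget, but iFluor 555 or CF568 versions usually leave enough for methanol-free formaldehyde ampoules.

The catch is that methanol or ethanol treatment ruins phalloidin staining, so embryos already stored in either won't work.

For the first run, I'd do this:

- Dejelly in 3 to 4% cysteine in one-third seawater at about pH 7.5, then rinse well. If you include older larvae, relax them with magnesium chloride before fixing.
- Fix in 4% formaldehyde in one-third seawater for an hour. In half the sample, include 0.2% glutaraldehyde for the first 90 seconds or so. It preserves fine protrusions better, but can add green background or weaken your antibody signal.
- Permeabilise in PBS with 0.2% Triton, then block and apply your primary as usual.
- Add phalloidin and DAPI with the secondary overnight at 4°C. Use about 1:100 for a traditional 6.6 µM stock, or follow the supplier's dilution. If the stock is in methanol, evaporate that aliquot first.
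- Wash three times for 10 minutes, mount in 80% glycerol with spacers, and image within a couple of days, since phalloidin gradually comes off. Use a 60x or similar objective, sequential channels and z-steps of about 0.3 µm.

Include a few embryos with phalloidin alone to check for bleed-through and green autofluorescence. Protrusions are easiest to see against open space, such as the blastocoel during gastrulation. If outlines look good but fine protrusions are missing, try 20 minutes in 4% formaldehyde in cytoskeleton-stabilising PEM (typically 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). In sea urchins, PEM keeps thin basal projections that seawater fixative loses. Nematostella may differ, so compare the two side by side.

If your antibody needs methanol, first try it on embryos fixed as above. Should that fail, a fluorescent NHS ester is a methanol-compatible general protein stain that shows cell shapes, though with much less contrast for fine protrusions. For a separate look at live embryos, FM4-64 added to the water outlines surface cells, but it won't survive your antibody protocol.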